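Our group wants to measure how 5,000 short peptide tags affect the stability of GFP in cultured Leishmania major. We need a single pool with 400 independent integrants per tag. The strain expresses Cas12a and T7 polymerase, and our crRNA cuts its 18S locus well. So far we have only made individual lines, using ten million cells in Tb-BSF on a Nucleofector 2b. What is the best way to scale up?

Repeating that routine would take hundreds of cuvettes. Combine Cas12a cutting with the Lonza Basic Parasite Nucleofector kit, which outperforms Tb-BSF roughly 20-fold in L. mexicana. Per kit cuvette, pulse 10⁸ cells in 100 µL of reagent once with X-001, adding 10 µg each of linearized donor and crRNA template in 20 µL beforehand. Cuvettes needed equal two million ÷ (10⁸ × efficiency), or two at 1%. That rate is unconfirmed for L. major, which may do worse, so measure one cuvette's efficiency by limiting dilution and recalculate.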